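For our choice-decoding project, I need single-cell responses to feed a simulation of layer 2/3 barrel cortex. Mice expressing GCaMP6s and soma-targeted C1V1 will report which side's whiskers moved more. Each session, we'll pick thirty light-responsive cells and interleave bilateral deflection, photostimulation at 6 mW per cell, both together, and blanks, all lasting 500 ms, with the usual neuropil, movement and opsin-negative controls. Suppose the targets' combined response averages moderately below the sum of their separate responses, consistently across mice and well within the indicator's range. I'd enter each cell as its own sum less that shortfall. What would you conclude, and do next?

A consistent shortfall would support sublinear summation across your targets as a population. Indicator saturation is an unlikely explanation at those amplitudes, interleaving protects against drift and opsin rundown, and your controls address neuropil, movement and light artefacts. Picking light-responsive cells could inflate the photostimulation estimate, but only if the selection trials were reused to measure it.

The risky step is giving every cell the same shortfall. You select for light responsiveness, and whisker coding in layer 2/3 is sparse, so most targets will probably fire little to deflection. Deflection nevertheless recruits strong local inhibition. In a nearly silent cell, that inhibition is almost invisible to GCaMP because there is little firing to remove, and it appears only when you drive the cell with light. Such cells could lose much of their photostimulation response, while the whisker-driven minority sum linearly or are even facilitated. A moderate average, reproducible across mice, would follow simply because each mouse supplies a similar mixture.

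I think such unevenness is more likely than a uniform subtraction, though I am less sure of its direction, since strongly driven cells could instead approach a firing ceiling. Either pattern matters for decoding. A common offset preserves the differences between cells that simple addition predicts, whereas selective suppression changes which cells carry information about side.

I would conclude only that summation is sublinear on average, and hold off on the common subtraction. Using the trials you already plan, classify each target on one half as contralateral-preferring, ipsilateral-preferring or unresponsive to whiskers. On the other half, calculate its combined response minus its separate responses, so shared noise cannot manufacture a relationship, and compare classes within mice at similar photostimulation amplitudes. Then give the simulation each cell's measured combined response, shrunk towards its class mean where trials are few.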